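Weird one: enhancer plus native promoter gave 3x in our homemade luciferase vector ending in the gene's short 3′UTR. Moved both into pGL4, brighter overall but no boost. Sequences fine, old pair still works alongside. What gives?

My bet is the 3′ end. pGL4 uses the strong SV40 late poly(A) signal, and some enhancers can increase cleavage at weaker native sites. If yours does that, efficient processing would make pGL4 brighter and leave nothing to boost.

- Test that first by replacing the SV40 signal with your UTR, including its poly(A) site and 100 to 200 bp downstream, and doing the reciprocal swap, each with and without enhancer. If the boost follows the native end, trim to about 100 bp spanning the site to minimise stability effects. Then compare cleaved and readthrough RNA by 3′RACE and random-primed qPCR, using linearised plasmids and DNase. The enhancer should reduce readthrough relative to luciferase RNA.
- pGL4 could be saturating the cells or reader. While cloning, try tenfold less reporter, topped up with carrier DNA, and diluted lysate.
- The old backbone could contribute cryptic transcription or favourable spacing. If the swaps change nothing, match the spacing and map starts by 5′RACE.

Keep the old vector, as it may be the more faithful reporter.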